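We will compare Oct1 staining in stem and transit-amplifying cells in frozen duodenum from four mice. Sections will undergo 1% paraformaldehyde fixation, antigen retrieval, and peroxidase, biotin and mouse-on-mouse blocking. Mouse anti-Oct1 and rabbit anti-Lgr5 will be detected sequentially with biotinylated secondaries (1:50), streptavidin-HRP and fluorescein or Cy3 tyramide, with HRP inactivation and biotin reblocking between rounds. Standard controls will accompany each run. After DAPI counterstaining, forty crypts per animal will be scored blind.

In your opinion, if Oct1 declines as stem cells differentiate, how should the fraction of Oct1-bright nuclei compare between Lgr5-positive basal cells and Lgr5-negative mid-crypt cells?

A wrong result with clean controls would most plausibly trace back to cell identification. Omission and isotype controls cannot show that an antibody really recognises Lgr5, which is scarce and difficult to stain. Off-target labelling could put Paneth cells into the stem-cell group and dilute its Oct1-bright fraction. Erasing the difference would require extensive misclassification, however, and position independently separates the stem-cell zone from the mid-crypt. Scoring slender basal cells between the granular Paneth cells limits this risk.

Tyramide saturation could also escape negative controls, making moderate and high Oct1 look equally bright. It would have to push both populations onto the plateau to remove the contrast. Partial compression is more plausible and preserves the direction, while a short titration of primary antibody or development time would establish a usable range.

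Autofluorescence or secondary binding could mimic co-expression, but either would appear in the no-primary controls. Such background is also mainly granular, cytoplasmic or stromal, whereas Oct1 is scored within epithelial nuclei. With different primary hosts and the stated blocking, it is unlikely to create the pattern.

If Oct1 declines with differentiation, the Oct1-bright fraction should therefore be higher in Lgr5-positive basal cells than in Lgr5-negative mid-crypt cells, using one threshold and comparing within each mouse. Some overlap is expected because recent daughters inherit Oct1 protein, and the amplified signal will not give a fold change in protein abundance.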